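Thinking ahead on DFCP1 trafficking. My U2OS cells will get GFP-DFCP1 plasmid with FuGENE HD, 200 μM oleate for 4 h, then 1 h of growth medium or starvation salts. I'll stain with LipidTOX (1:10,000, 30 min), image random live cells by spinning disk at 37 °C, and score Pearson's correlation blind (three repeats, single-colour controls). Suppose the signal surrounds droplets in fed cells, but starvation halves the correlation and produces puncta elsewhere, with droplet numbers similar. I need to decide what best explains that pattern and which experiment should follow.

DFCP1 associates with the ER and lipid droplets, and its FYVE domains bind PI3P. Starvation activates VPS34, generating PI3P at the ER sites where autophagosomes form. These omegasomes offer a competing destination, which would explain both the new puncta and the lower correlation. Similar droplet numbers argue against simple loss of droplets.

Could GFP or overexpression create the droplet localisation? Excess protein may exaggerate the rings, but GFP has little affinity for droplets, and the same construct changes location with nutritional state. One hour is also short for a large change in its abundance. Expression level is therefore more likely to affect the size of the shift than to create it.

Pearson's coefficient can also fall because bright puncta appear elsewhere, even if droplets retain much of their DFCP1. Halving the coefficient therefore does not mean that half the protein has left, and ring intensity in the same images will give the better measure.

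The best explanation is starvation-induced redistribution of DFCP1 from droplets or their associated ER to PI3P-rich omegasomes. The next experiment is to starve cells with or without a selective VPS34 inhibitor, such as SAR405, and follow ring intensity and puncta live alongside tagged WIPI2 or LC3, using modest expressers and fed controls. The puncta should recruit these markers and be largely suppressed by the inhibitor. Preserved rings would then show that PI3P draws DFCP1 away, whereas rings that still fade would indicate a separate starvation signal releasing it.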